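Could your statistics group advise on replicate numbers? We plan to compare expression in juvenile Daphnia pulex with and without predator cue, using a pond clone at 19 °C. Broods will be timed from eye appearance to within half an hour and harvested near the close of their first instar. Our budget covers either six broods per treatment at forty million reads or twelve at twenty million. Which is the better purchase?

Thanks for asking before ordering. A power calculation would assume that your replicates scatter around one state per treatment. Yet you are sampling as a developmental switch is being thrown, when subjects of the same age can belong to two quite different states. Replication reduces random scatter, but cannot correct one group's tendency to be in the earlier state.

For your animals the switch is entry into premolt. A surplus of slower broods under cue would make premolt genes look repressed, and restricting the analysis to comparable broods might leave only two or three of your six.

Buy twelve, and use the extra broods for matching. Even timing as tight as yours can leave molt sub-stages that outweigh the cue, so your useful sample size is the number per treatment within a sub-stage.

Sequence each brood individually, and identify sub-stages from the expression clusters together with kkv and nvd1, which rise toward the molt. We will compare only within those replicated in both arms, and report any imbalance. We will then summarize the two markers' variance-stabilized counts by their first principal component and test whether treatment improves a model already containing that score. Leave room in the schedule for another collection, because if the arms' scores don't overlap, no number of libraries will separate cue from phase.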